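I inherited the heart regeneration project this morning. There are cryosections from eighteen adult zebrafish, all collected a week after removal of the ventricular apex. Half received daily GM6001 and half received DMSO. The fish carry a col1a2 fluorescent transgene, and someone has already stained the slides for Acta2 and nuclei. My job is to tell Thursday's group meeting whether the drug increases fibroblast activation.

I could simply total the Acta2+ cells, but that would answer another question. After resection, these fibroblasts turn on postnb and fn1a/b with no detectable acta2 rise, while GM6001's surplus Acta2+ cells fall outside the col1a2 label. So I'll skip vessels and calculate what fraction of Acta2+ cells carry the transgene. I expect hardly any, though the evidence is narrow and my counts must decide. For activation, I need fibroblast numbers and their postnb and fn1a/b expression, with fli1a to exclude endocardium. "Myofibroblast-like" stays off Thursday's slides.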